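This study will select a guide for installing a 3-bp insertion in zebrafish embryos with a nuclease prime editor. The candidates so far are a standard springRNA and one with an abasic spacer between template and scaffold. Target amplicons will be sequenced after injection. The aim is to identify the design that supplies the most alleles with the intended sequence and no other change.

**Groups.** A matched pegRNA with a 13–14 nt homology arm and a 10–13 nt primer-binding site will be added. Such guides give several times more exact insertions than springRNAs, presumably by annealing to set the second junction. Every group will receive editor mRNA, and about ten embryos from each will be sequenced separately.

**Primary outcome.** Yield will be calculated per embryo as exact reads divided by all reads, unedited ones included. Any read containing scaffold bases will count as faulty and will contribute nothing to projected exact edits.

**Secondary outcomes.** Scaffold frequency and precision, meaning exact reads divided by edited reads, will be descriptive only. The spacer suppresses scaffold insertions without a detectable gain in exact ones. It can therefore double precision at an unchanged yield, and ranking on either secondary outcome could favor a guide that supplies no additional correct alleles.

**Decision rule.** Groups will be compared with the embryo as the unit of replication. We will adopt the pegRNA unless another guide exceeds its yield.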